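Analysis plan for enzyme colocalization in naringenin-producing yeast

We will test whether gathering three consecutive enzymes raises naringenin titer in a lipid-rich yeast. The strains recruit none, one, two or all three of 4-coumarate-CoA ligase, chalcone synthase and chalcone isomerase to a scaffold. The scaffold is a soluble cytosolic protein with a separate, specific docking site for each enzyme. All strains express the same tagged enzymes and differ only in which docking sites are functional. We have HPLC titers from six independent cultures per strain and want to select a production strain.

The cumulative series will be analyzed as built. Such a series can mislead when enzymes are anchored on lipid droplets, because they appear to compete for a common surface. Findings on that penalty are mixed, so droplet designs need a check against the best singly anchored enzyme. Our enzymes assemble in the cytosol, each at its own site, and take up no droplet surface. No single-anchor or orientation screen is therefore required.

The primary comparison will be full recruitment against no recruitment. We will fit a linear model to log titer with strain as a factor, including culture batch if the cultures were grown on different days. Each independent culture will count as one observation, and repeat injections will be averaged.

All three recruiting strains will be compared with the control using Dunnett's adjustment, and effects will be reported as fold changes with 95% confidence intervals. We will inspect residuals and report final biomass alongside titer. The strain with the highest titer and acceptable growth will advance after confirmation in fresh cultures.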